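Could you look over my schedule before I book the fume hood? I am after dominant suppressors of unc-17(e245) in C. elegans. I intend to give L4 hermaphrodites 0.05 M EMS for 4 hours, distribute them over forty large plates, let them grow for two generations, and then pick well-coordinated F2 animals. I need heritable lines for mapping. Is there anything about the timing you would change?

Your timing is fine. Parental age becomes a problem when suppressors are picked in the F1. There, most fertile candidates from EMS-treated young adults fail to pass on the trait, so one treats L1 to L3 larvae and confirms inheritance in the next generation. Your first picks are F2 animals, whose mutations have already come through an F1 germline. You therefore have no need for younger parents. Book the hood, treat your L4s as planned, and pick the coordinated F2s.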